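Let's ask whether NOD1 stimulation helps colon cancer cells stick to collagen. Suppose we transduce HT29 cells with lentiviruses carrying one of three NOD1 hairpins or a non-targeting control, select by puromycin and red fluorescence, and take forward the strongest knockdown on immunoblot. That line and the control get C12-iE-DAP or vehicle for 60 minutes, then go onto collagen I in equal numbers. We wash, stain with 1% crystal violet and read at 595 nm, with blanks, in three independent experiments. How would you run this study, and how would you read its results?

Crystal violet binds protein and nucleic acid, so absorbance at 595 nm measures the cell material left after washing. With equal input, a 60-minute treatment and a short attachment period, growth cannot contribute much. Collagen-only blanks remove background staining, and the red fluorescent protein absorbs negligibly beside the dye. HT29 clumps could add signal without extra collagen contacts, while saturated attachment could hide an increase, but single-cell suspensions and an early endpoint keep both small.

Carrying forward one hairpin raises the possibility of an off-target effect. However, the non-targeting line shares the vector and selection, and each line has its own vehicle comparison, which accounts for shifts in baseline adhesion. To mislead, the hairpin would have to remove the response to a selective NOD1 agonist through some unrelated gene. That is possible, but much less likely than its acting through the confirmed loss of NOD1, particularly if basal adhesion is preserved. It also could not explain a response in the control line.

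If NOD1 stimulation did nothing to adhesion, agonist and vehicle would read alike in both lines. If the compound acted independently of NOD1, for example through its lipid tail, both lines would rise similarly.

The study can therefore run as planned, with all four conditions on each plate, matched solvent, equal viable cell numbers and an attachment time of roughly 30 to 60 minutes, chosen to remain below saturation. Wells should be washed uniformly, fixed, stained and solubilised, and the blank-corrected agonist effect compared directly between lines. A rise in the control that shrinks or disappears after knockdown is the expected positive result and supports NOD1-dependent adhesion to collagen I. Equal rises suggest a NOD1-independent effect or insufficient knockdown, and no rise means no detectable effect under these conditions. A second effective hairpin would strengthen the attribution, especially if basal adhesion falls markedly.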